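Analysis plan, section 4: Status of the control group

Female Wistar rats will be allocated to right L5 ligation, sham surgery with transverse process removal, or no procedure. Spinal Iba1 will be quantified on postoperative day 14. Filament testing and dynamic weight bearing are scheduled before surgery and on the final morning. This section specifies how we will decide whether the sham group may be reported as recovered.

Because normal thresholds and weight bearing can conceal operated-side hyperalgesia, we will score responses up to 100 g (0, none; 1, contraction; 2, withdrawal; 3, moving away; 4, licking or biting). Each session's area under max(mean score − 1.2, 0) will span the preoperative force scoring 1.2 to 100 g. Shams will qualify as recovered only if the confidence interval for their right-paw area change, minus that of naive rats, excludes a meaningful excess based on naive retest variability. Published findings are mixed, so the analyst must check this cohort without presuming either outcome.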